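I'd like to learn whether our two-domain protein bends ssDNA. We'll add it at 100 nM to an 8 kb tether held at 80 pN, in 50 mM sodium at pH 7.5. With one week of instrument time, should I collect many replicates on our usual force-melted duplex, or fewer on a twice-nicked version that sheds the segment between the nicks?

Consider what else could end up carrying the force. A stretched spring recoils when a loose one is clipped alongside it, and does so every time, so replication can't expose the effect.

In your usual duplex, the loose spring is the peeled complement. Some proteins probably clip it to the taut strand. If yours does, you would report bending that is mostly recoil.

Use the twice-nicked construct. Overstretched duplex retains both strands, and dividing 80 pN between them takes the extension from about 0.60 to 0.55 nm/nt with no compaction at all. Recalculate that difference, x(F) − x(F/2), from a polymer fit in your buffer. Then release the segment, verify that the tether behaves as bare ssDNA, and add protein. Check occupancy from binding and washout rates if the signal is small, and judge bending from this substrate at several forces.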